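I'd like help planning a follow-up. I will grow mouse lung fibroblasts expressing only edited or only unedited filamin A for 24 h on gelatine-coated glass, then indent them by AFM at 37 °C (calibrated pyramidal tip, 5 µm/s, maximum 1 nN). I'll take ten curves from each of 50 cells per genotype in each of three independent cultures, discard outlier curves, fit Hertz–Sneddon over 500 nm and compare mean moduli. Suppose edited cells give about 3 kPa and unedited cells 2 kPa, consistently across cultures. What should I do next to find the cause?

Cell moduli usually have a long right tail, so a few very stiff cells can pull up a mean. To create your whole difference, though, about a tenth of the edited cells would have to sit near 12 kPa, with no equivalent group among the unedited cells, in all three cultures. With 150 cells per genotype, that would be obvious in the per-cell values, and it would still be a genotype difference. Using medians would probably lower both numbers while keeping their order, so I would take the edited cells as about 50% stiffer and go after the cause.

Editing changes a glutamine to an arginine in repeat 22, within a region that binds integrins and signalling partners. The main question is whether this raises myosin-generated tension or changes the crosslinked actin network itself.

First, repeat the AFM on both genotypes with vehicle, blebbistatin (about 20 µM) or the ROCK inhibitor Y-27632 (about 10 µM) for 30 to 60 minutes. If the gap closes, it depends on contractility. If both soften but the gap persists, network structure is the better candidate. Include latrunculin to confirm that the difference depends on actin.

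Alongside this, blot for filamin A and phosphorylated myosin light chain, and image F-actin, filamin A and paxillin. These will show whether the cells differ in filamin abundance or localisation, stress fibres, adhesions or spread area.

Then follow whichever branch the inhibitors support. For contractility, measure traction forces and active RhoA, and compare binding to partners such as FilGAP and β1 integrin. For structure, compare filamin turnover by FRAP and the rheology of actin gels crosslinked with each purified variant.

Finally, express each variant at matched levels in the same filamin A-null background. If stiffness and your candidate mechanism both follow the variant, you will have tied them to the edited residue.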